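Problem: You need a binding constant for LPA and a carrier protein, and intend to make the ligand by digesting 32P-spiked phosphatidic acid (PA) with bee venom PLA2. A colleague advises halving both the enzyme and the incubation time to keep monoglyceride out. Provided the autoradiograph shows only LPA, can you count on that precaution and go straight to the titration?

Answer: No. Less enzyme and a shorter digest, along with a purer enzyme, are the first things to try, but they have not been shown to reduce monoglyceride. A product that runs as monoglyceride can appear with fluorescent, ether-linked PA. Whether it appears with ordinary diacyl PA or in preparative digests containing calcium is not established.

The autoradiograph cannot tell you whether the advice worked. Monoglyceride has no phosphate to label, and any phosphate released is removed with the aqueous phase. If it forms, a ligand concentration inferred from PA consumption will be too high and will distort the binding constant. Your protein will also meet a lipid that a fatty acid blank does not cover.

Procedure:

1. Choose the enzyme dose, time and buffer you actually intend to use. Incubate a little unlabelled PA under those conditions, alongside a tube with no enzyme, and extract both.
2. Apply the extracts to one TLC plate. In a third lane, load the smallest quantity of monoglyceride that would matter in the titration.
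3. Develop with hexane/diethyl ether/acetic acid at approximately 60:40:1. PA and LPA stay at the origin in this mixture, whereas a phospholipid solvent would bunch the neutral lipids near the front.
4. Stain with primuline. Read the plate only if the standard is visible and separate from the origin, and rerun with more ether if it has barely moved.
5. For whichever preparation you finally use, determine the ligand concentration from the LPA's own counts and the PA's decay-corrected specific activity, or by phosphate assay after isolation.
6. Act on the stained lanes. If both contain monoglyceride, check the PA stock and its handling first. If only the enzyme lane does, purify the LPA, for example by preparative TLC, then restain and measure it. If neither does, scale up those conditions and run the titration.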